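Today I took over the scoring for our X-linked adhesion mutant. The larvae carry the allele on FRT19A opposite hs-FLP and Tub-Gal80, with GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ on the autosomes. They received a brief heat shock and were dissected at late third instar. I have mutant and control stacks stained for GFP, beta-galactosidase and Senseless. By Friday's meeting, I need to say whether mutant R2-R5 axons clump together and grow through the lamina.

I must find Bolwig's nerve in each stack and exclude it before calling anything abnormal. This larval optic nerve should be green regardless of Tub-Gal80, and Ro-tau-lacZ labels it as well. A thick, double-labeled bundle beyond the lamina is exactly the phenotype I am looking for, and normal anatomy will offer me one in every intact hemisphere.

I can recognize it by its route from the mouth hook side, across the disc and along the stalk to the larval optic neuropil. It has no somata in the disc. For a real mutant R2-R5 axon, I will require a continuous path to a GFP-positive disc cell that has lacZ and lacks Senseless.

The controls get the same treatment, because a few R2-R5 axons alongside the nerve overshoot even in wild type. Only an excess over that baseline belongs on Friday's slide.

Since the nerve's escape from repression is not well characterized, I will also dissect unshocked larvae with all the transgenes. Wherever their discs have no green cells, I expect one bundle and a final score of zero.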